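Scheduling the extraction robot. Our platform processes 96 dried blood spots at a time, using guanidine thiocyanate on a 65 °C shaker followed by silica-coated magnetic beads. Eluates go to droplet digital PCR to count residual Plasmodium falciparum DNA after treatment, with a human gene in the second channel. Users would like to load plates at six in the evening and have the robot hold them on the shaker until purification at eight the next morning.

1. Program one hour of lysis, at most two, followed immediately by purification. Overnight heating in this buffer can erase scarce parasite DNA while human counts rise.
2. Otherwise, leave the spots dry until morning, which avoids the hot hold.
3. Include a blank and a low-density positive spot. If the positive fails, reject the negatives, because the human channel can hide the loss.
4. Judge schedule changes by parasite copies against the one-hour program, using at least three weak spots in duplicate. The evidence comes from one laboratory, so this platform needs its own check.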